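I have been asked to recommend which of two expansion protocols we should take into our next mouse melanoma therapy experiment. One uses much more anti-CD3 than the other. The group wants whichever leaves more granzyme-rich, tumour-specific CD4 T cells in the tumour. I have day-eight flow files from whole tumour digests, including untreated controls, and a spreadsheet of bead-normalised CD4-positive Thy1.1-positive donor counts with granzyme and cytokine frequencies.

I cannot rank the protocols from this spreadsheet. By day eight, many donors may lack CD4, and those tend to be the better killers and poorer cytokine co-producers. Stronger stimulation may generate more of them, so the existing gate could penalise the very protocol we want. That evidence is thin, so I will check both arms.

I will regate live singlets on Thy1.1 alone against the untreated controls, then split unstimulated donors by CD4. My recommendation will rest on granzyme-positive counts summed across both subsets. I will also recalculate polyfunctionality, which may be inflated.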